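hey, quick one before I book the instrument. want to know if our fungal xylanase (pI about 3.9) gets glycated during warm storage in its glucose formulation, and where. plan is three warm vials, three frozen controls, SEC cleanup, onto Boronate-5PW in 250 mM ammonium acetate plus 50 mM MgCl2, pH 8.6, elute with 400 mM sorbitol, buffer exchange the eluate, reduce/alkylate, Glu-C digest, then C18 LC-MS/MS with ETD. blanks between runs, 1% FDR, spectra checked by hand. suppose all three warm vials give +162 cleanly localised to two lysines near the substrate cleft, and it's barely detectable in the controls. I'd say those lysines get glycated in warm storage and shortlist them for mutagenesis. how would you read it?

A gain of 162 tells us a hexose is attached, so we first need to ask how it got there. Boronate enrichment is easiest to interpret when glycation is a protein's only source of sugar. A secreted fungal enzyme may also carry mannose-rich glycans, which can bind the column and give the same mass increment. However, those sit on asparagine, serine or threonine and should be equally present in the frozen vials. ETD generally preserves the attachment, so clean lysine localisation together with dependence on warm storage argues strongly against that explanation.

Then we have the low pI. At pH 8.6, both the enzyme and the boronate surface are negatively charged, and repulsion could weaken capture. The ammonium acetate and magnesium should screen much of that, and poor capture would tend to hide sites rather than create them in warm samples alone. Free glucose could compete for the column or keep reacting during preparation, but SEC removes it first. Sorbitol is nonreducing, so the eluent should not glycate anything.

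Could digestion manufacture the difference? Glycated lysines obstruct trypsin, but Glu-C does not depend on lysine cleavage, so that concern largely falls away. The blanks address carryover, and the frozen controls account for modification acquired before storage or during handling.

What remains is the scope of the claim. Because we analyse only the bound fraction, we cannot say what proportion of the enzyme is modified, or that no other sites react. Nor does proximity to the cleft establish an effect on activity. Your conclusion needs none of those things, and mutagenesis is a sensible way to test whether the sites matter.

Given that result, I would read it as you do: those two lysines become glycated during warm storage and belong on the shortlist. I am fairly confident that the risk of misassignment is low, so book the instrument and go ahead as planned.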